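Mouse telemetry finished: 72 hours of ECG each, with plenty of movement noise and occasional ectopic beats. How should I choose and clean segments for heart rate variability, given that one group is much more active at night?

Compare the groups during quiet rest, separately for light and dark phases, so activity doesn't masquerade as an autonomic difference. Using the activity channel, select perhaps ten to twenty 2-minute segments per phase per mouse across all three days, each following several still minutes. Choose by fixed rules, blind to group.

Flag RR intervals more than about 15 to 20% from the local median and inspect the ECG, since genuine sinus slowing can trip the filter. Exclude intervals on both sides of ectopics, without calculating RMSSD across gaps, and interpolate only for spectra. Reject segments needing over 5% correction.

Average per mouse and phase, and report heart rate, ectopic counts and rejection rates. If nighttime rest is scarce, use 1-minute windows throughout.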